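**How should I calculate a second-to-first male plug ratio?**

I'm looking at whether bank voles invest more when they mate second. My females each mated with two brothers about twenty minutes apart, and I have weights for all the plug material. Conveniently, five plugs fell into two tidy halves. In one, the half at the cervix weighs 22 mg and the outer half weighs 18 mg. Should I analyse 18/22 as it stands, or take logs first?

Neither version compares the brothers. Even after a tidy split, the 22 mg piece can contain material from both, and the 18 mg piece may be only part of the second plug. That would make second males look stingy, by an amount weighing cannot reveal.

Keep the piece weights, set both males' masses to missing for those five matings, and report the exclusions. For each male's plug size, weigh a single-mating plug after at least a week's rest. That measures his usual output, though it cannot recover what he deposited when second.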